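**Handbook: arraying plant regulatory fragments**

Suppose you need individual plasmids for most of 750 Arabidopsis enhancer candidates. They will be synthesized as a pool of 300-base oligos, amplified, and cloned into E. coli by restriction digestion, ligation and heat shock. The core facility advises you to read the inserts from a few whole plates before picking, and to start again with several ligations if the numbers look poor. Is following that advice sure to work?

Without that step you would rely on amplicon counts, which miss the skew that cloning adds and overstate recovery by around ten percentage points to almost half the pool. So yes, sequencing the plates will expose serious skew and give you a sounder forecast. Whether recloning will repair the library has not been demonstrated.

1. Scrape far more colonies than you will pick, so that the sample represents the library. Keep sister plates to pick from.
2. Sequence the plasmids and amplicon with little added PCR, to limit further distortion.
3. Simulate picking from both at matched depth, so that the comparison is fair. Score unseen fragments as absent, and allow for errors and mixed clones.
4. Take the pick count from the colony forecast. It is approximate, because large colonies and high plasmid yields contribute extra reads.
5. If only the amplicon forecast meets your goal, combine several new ligations and transformations, since more picking finds few severely depleted fragments. Aim for independent transformants far exceeding picks, and sequence the new plates before committing to them.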